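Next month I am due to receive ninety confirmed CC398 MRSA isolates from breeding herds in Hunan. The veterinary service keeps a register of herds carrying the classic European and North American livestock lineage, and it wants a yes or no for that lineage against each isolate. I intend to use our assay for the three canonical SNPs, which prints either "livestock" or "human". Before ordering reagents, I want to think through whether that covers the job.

Chinese pigs and this assay make me stop for a moment. Most livestock CC398 in the Chinese genomes available by 2019 type as human, and most of those belong to a regional, mainly animal clade. The SNPs mark a single branch, so they miss it. If I were being asked which host these bacteria are associated with, each human call would need a tree with regional genomes, backed by a screen for the immune evasion genes and tet(L).

But the register asks only about membership of the classic lineage. That is exactly the branch the SNPs mark, and they identify it correctly in Chinese pigs too. An isolate from the regional clade should get a no, and so should one from the hospital clade. Separating those two would not change a single entry, whatever the reason for their different hosts.

So my procedure is the ordinary one.

1. I will check that each culture is pure and matches its herd record, then extract DNA.
2. I will run all three SNP reactions, with a known classic livestock strain, a known CC398 strain from outside that lineage, and a no-template control on every plate.
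3. I will accept a plate only if the controls behave, and repeat any isolate with a failed reaction or disagreeing markers from a fresh single colony.
4. I will enter yes for the livestock pattern and no for the human pattern, under the heading "classic livestock lineage". That heading says what was measured better than the instrument's wording does.
5. I will list a herd as positive if any of its isolates gets a yes, and give the number tested beside it.

The three SNPs answer the service's question in full. I am ordering enough reagent for ninety isolates, the controls and a few repeats.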